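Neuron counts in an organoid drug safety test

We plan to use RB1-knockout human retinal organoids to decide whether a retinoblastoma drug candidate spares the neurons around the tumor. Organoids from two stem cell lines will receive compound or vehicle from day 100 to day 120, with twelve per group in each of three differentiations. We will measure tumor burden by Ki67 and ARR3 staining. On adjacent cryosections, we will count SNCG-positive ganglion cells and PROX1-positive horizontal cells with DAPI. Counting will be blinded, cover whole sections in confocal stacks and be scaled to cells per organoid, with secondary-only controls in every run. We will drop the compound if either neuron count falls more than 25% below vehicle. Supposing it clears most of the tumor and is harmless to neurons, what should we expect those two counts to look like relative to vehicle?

Your 25% rule assumes that every SNCG-positive or PROX1-positive cell is a bystander neuron, which is doubtful in an RB1 knockout. Every lineage lacks RB, so cells can switch on differentiation markers while continuing to divide. The tumor should be mostly cone-like, but the abnormal proliferating population may also include cells carrying ganglion or horizontal markers. PROX1 is also expressed in some cycling retinal progenitors. Your vehicle counts could therefore include cells that the drug is supposed to kill.

The usual counting artifacts are well covered. Tumor shrinkage would inflate neurons as a fraction of DAPI nuclei, but you are scaling whole sections to cells per organoid. Blinding handles observer bias, and secondary-only controls reveal background. Ganglion cells dwindle naturally at this age, which may make that count noisy, but the loss is shared by the matched vehicle group. None of these measures, though, separates a correctly stained neuron from a correctly stained tumor cell. Ki67 on an adjacent section cannot do it either, because you are looking at different cells.

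As an illustration, suppose a vehicle organoid has 1,000 PROX1-positive cells, of which 400 are proliferating. A drug that removes 90% of those and harms no neurons leaves 640. That is a 36% fall, and you would discard the compound for working.

So I would expect both counts to come out below vehicle, possibly by more than 25%, even with a harmless drug. I am fairly confident of the direction for PROX1, less so for SNCG, and cannot predict the size without knowing the overlap in your lines.

Put Ki67 in the same sections as SNCG and PROX1, and apply your threshold to marker-positive, Ki67-negative cells per organoid, which should stay near vehicle if neurons are spared. Because a drug can also turn Ki67 off in surviving tumor cells, give both groups EdU shortly before dosing and exclude labeled cells from the neuron counts too.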